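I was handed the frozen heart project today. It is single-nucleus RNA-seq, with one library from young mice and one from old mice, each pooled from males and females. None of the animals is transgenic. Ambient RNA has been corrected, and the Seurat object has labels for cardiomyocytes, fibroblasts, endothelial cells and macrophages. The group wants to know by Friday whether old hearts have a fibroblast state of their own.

A rushed answer could label a library difference as an aging state. Cmss1 and Cdk8 can run high throughout one mouse library despite ambient correction, and I could easily write a plausible story about a kinase in old fibroblasts.

So I will add both, plus Gm42418 and Malat1, to my mitochondrial, ribosomal, sex and dissociation exclusions, after confirming the symbols in our reference. There is no transgene to consider.

The most useful check needs the other nuclei, so I must not subset yet. I will compare old with young inside each of the four cell types and flag anything with an absolute log2 fold change above 1 in a shared direction. If a handful of unconnected genes rise equally in muscle cells and macrophages, I will suspect the library. Aging can also act everywhere, though, so a coherent interferon program would stay.

Then I can extract the fibroblasts, find 3,000 variable features, subtract my exclusions and reviewed suspects, and take the top 2,000 remaining into scaling and PCA. The counts stay in the object.

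I only have observational grounds for distrusting these genes, and our libraries may be fine. I will therefore also cluster without the exclusions and compare loadings, markers and each cluster's library makeup. A believable state should survive with markers that make sense together. Any suspects appearing in the differential expression table will get a warning.

Because the pools mix sexes, I will assign nuclei using Xist and Y-linked counts and look for both sexes in every age-specific cluster. One sex from one library, with stress markers like Cdkn1a and Fkbp5 recurring in another cell type, could mean one mouse or its handling. I would consider dropping those nuclei and document any removal.

Friday's report must say that firmly separating age from batch will take replicate libraries.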